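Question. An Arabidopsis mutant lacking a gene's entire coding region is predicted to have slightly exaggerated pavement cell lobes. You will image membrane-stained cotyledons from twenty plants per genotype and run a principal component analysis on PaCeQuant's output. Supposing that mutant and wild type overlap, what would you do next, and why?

Model answer. Residual gene function is the usual worry, but the complete deletion excludes it.

However, cells enter this analysis only if an algorithm recognises them, and an entry requirement linked to the effect can remove the evidence for it. In genomes without recombination, excluding very common variants can conceal mildly harmful mutations that rose alongside beneficial ones, so adaptation is overstated.

Here the excluded class is probably large, highly lobed cells, which PaCeQuant can under-detect. A more-lobed mutant would lose more of them, and a correct prediction might be rejected.

I would therefore test the overlap against semi-manual outlines chosen without the software. On blinded images, I would trace each complete, in-focus cell crossing a diagonal, about 100 per genotype in each of three replicates. I would compare circularity and solidity directly, plant by plant, and accept unchanged lobing only if the confidence intervals ruled out a meaningful increase.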